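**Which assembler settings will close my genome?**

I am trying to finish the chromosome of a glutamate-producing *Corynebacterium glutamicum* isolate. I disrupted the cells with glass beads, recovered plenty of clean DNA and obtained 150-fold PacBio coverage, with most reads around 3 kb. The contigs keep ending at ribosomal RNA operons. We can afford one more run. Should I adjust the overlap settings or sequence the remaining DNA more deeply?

Spend that run on a fresh extraction. Those operons are roughly 5–6 kb long, and mechanical disruption can cut DNA to 2–8 kb, leaving few molecules that bridge them. Check your leftover sample on a gel.

Simply omitting the beads is unlikely to work because this envelope resists detergents. Detergents combined with Zymolyase, however, can release fragments near 20 kb. Although its glucanase has no yeast glucan to attack here, the product carries protease too, which is the suspected helper.

1. Harvest 25 ml of saturated LB culture (4,000 × g, 5 minutes).
2. Take it up in 2 ml containing 30 units of Zymolyase 100T, 2% SDS, 2% Triton X-100, 2% Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A.
3. Hold at 50°C for 30 minutes and then 37°C for 3 hours.
4. Purify by phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation, using wide-bore tips.

Experience across strains is limited, so include an enzyme-free tube and size the product. Longer input does not guarantee longer reads, so confirm that some span each operon before reassembling.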